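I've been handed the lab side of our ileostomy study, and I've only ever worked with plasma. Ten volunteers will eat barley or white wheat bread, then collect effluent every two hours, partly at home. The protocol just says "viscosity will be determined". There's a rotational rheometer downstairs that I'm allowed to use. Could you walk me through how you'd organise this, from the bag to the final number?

Unlike plasma, effluent needs reading fresh, because bacterial enzymes and freezing both alter viscosity.

1. Have volunteers record the time and put each bag on cold packs, never in the freezer. Courier them to meet a fixed delay, ideally under four hours.
2. Weigh, knead gently and freeze a portion for dry matter. Handle it as you would faeces.
3. Spin an undiluted portion at 10,000 g for 10 minutes.
4. Run duplicate supernatants on a covered cone-plate at 37°C, from 1 to 100 per second. Use a vane if you also want whole effluent.
5. Report mPa·s at 50 per second, comparing log values between breads within volunteers.

First, read pilot bags from both breads after 0, 2, 4 and 24 hours chilled. If values fall quickly, collect the key samples on site.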